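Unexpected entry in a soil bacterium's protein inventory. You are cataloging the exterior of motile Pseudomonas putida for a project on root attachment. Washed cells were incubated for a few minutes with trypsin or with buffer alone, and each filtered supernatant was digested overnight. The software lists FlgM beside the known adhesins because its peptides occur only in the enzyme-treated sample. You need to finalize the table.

Assign every hit to an anchored, secreted or cytoplasmic class before accepting the software's comparison. FlgM is a soluble regulator that flagellar systems can export, so enter it separately as showing protease-dependent recovery. The software assumes that secretion cancels between tubes. Trypsin can change what cells release or what survives filtration, leaving an exported protein undetected in even a thoroughly digested control.

This pattern rests on limited Salmonella evidence and may differ in Pseudomonas. Check whether FlgM follows ribosomal lysis markers, immunoblot pellets and supernatants, and require independent evidence before calling it surface-bound.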